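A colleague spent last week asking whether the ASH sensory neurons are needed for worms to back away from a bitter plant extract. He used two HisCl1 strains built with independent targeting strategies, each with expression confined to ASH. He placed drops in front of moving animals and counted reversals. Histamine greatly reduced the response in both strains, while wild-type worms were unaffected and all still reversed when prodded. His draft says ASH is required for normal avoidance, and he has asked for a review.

Compare responses with and without histamine in each strain against the wild-type change, and accept the conclusion if both effects hold across days. Narrow expression becomes a concern when behavior survives silencing, since compensating cells can conceal a neuron's contribution. That is when one keeps a broader, impaired line and removes the channel from the candidate to look for recovery. His two independent ASH strains already lose the response, so nothing has been concealed and that extra construction is unnecessary. The prodding control shows that the animals can still reverse. The draft can go ahead.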